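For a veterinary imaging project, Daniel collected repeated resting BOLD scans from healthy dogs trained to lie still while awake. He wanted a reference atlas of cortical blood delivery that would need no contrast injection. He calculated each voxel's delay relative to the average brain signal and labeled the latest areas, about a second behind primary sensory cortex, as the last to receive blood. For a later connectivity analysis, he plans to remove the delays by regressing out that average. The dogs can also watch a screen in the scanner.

The early areas are primary sensory cortex, and the gap is about a second in healthy tissue. In people, that pattern most likely reflects faster local hemodynamic responses in primary areas, because response timing varies by seconds while arterial arrival differs by only about half a second. A trigger that acts everywhere at once could produce Daniel's atlas.

The direct evidence is limited to human visual cortex, and labs report mixed results, so he should test the explanation in his dogs.

1. Filter the resting runs to 0.01–0.1 Hz and upsample to about 0.2 seconds. Assign each voxel the shift τ, within about ±6 seconds, that maximizes corr[voxel(t+τ), gray matter mean(t)].
2. Retain peaks above about 0.3, checking the cutoff against an autocorrelation-adjusted null for his scan length. Chance correlations can draw false routes.
3. Show a wide-field reversing checkerboard, 6 seconds on and 24 seconds off, and map lags against the activated region's mean. This is the most informative step, because it drives the region almost simultaneously.
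4. If the resting data are extensive, run spatial and then temporal independent component analysis. Map lags against each network's own time course, remembering that small networks may span too little lag to help.
5. Center every map, correlate it with the global map over shared voxels, and test the Fisher-transformed correlations across dogs. Aligning network offsets to the global map beforehand can inflate composite agreement.

If the maps agree, the pattern needs no traveling trigger, and the atlas should be labeled as most likely showing regional hemodynamic response timing. Lag alone cannot separate this from arrival time, since the two probably covary, and transport still adds delay in draining veins.

His planned regression is also insufficient, even with voxelwise shifts, because network signals can be expected to carry similar delays. He should correct regional timing, using the global lag map as an approximation, before interpreting which area leads another.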